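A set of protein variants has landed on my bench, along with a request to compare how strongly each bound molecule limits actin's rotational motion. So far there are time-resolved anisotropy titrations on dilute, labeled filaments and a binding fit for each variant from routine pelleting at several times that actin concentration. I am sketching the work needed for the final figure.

I should measure every variant's occupancy in samples made just like the spectroscopy samples before comparing anything. The existing Kd and Bmax describe the conditions they were fitted under. After dilution they could remain accurate for one variant and overpredict another, perhaps by twofold, making its molecules seem half as potent. Further preparations would only repeat the bias. I must allow for depletion too, although that addresses underprediction at low actin and cannot explain a shortfall.

Most of my effort therefore goes into new cosedimentation runs. Actin concentration, label, phalloidin, buffer and temperature all have to match. Whatever factor I dilute the actin by, I will enlarge the volume by, so the pellets stay quantifiable. The additions must extend across the full optical titration, and only these runs will supply v, bound molecules per protomer.

I will then lay the extrapolated curves over the measurements and revisit any claim they no longer support. This concern rests on little evidence and has no known mechanism, so I can't guess which variant needs adjusting or by how much. A prediction that checks out is usable for that variant and range. Any response plateau we observed directly stands regardless.

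Next comes the arithmetic. The starting and final anisotropies, r0 and r∞, give the amplitude θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))]. I'll graph it against v and fit both a line and θ(v) = θsat − (θsat − θ0)(1 − v)^n, which runs from undecorated actin at θ0 to saturation at θsat. Unless the curve is clearly better, I won't claim cooperativity. The figure will show maximal restriction separately from n, a rough count of protomers affected per molecule, since multiplying them gives the low-occupancy effect.

Finally, I need to test for bundling, with 20 mM MgCl2 as a positive control. I'll read FRET between separately labeled filaments and also turbidity, because FRET may overlook loosely packed bundles.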